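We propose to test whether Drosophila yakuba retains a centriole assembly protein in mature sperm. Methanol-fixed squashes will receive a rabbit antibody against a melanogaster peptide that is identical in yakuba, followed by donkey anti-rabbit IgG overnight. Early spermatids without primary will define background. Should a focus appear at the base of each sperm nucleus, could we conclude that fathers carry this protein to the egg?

Review: Recognition across species is the usual objection, and the identical peptide answers it. My concern is that the claim and its control come from different developmental stages. As cells remodel, what they bind nonspecifically can change, so a blank precursor cannot vouch for the finished cell.

Melanogaster shows exactly this, for reasons unknown. Most tested goat and donkey IgG secondaries label the centriolar region of mature sperm unaided, although early spermatids can look clean. Whether yakuba does so is an open question, but if it does, the proposed paternal contribution could be nothing but donkey antibody.

Please move the no-primary control to mature yakuba sperm, keeping incubation and imaging identical. A blank nuclear base would justify keeping your secondary. Otherwise, change to a VHH nanobody or chicken IgY conjugate, which on limited evidence avoid the binding in melanogaster, and repeat the control. In either case, include matched nonimmune rabbit IgG, and confirm the focus with a tagged protein before claiming that sperm carry it.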